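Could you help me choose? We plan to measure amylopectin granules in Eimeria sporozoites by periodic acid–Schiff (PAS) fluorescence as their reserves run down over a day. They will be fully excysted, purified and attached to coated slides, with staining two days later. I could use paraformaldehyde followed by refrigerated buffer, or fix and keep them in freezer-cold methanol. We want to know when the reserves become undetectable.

Most people would ask whether reagents can cross the oocyst wall, but your sporozoites will already be out of it.

I would look instead at choosing a preservative when the endpoint is a detection limit. Any handling that lowers the response to a stain makes a dwindling substance seem to vanish early.

Methanol may do that here. It appeals because alcohol retains soluble glycogen, but amylopectin granules are already insoluble in water. In Toxoplasma cysts, fixation and storage in methanol at −20 °C mute PAS fluorescence while sparing relative trends. Since the mechanism is unknown, this is only a suspicion for Eimeria. You might see the decline correctly and still date its end too soon.

Take your first option: 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, then PBS at 4 °C. To confirm the choice, prepare one batch of fresh sporozoites both ways, wait two days, and stain and image them identically. If the effect carries over, the buffer-stored slides should be brighter. Then use that one procedure at every time point.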